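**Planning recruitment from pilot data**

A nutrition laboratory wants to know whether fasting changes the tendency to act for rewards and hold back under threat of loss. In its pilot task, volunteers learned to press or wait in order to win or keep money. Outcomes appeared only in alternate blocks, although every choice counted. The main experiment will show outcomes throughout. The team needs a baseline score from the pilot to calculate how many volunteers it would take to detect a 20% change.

Take the baseline and its variance from the feedback blocks alone. Using accuracies, calculate Pavlovian bias as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Expect hidden outcomes to raise this score, perhaps by 40%, because pressing drops mainly for loss cues. Overall accuracy may even improve, giving no warning. Pooling would therefore inflate the target change and could leave the experiment short of volunteers. Evidence for this increase is limited, so tabulate all four conditions by block type in the pilot. Either lower perceived control or greater caution could produce it.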